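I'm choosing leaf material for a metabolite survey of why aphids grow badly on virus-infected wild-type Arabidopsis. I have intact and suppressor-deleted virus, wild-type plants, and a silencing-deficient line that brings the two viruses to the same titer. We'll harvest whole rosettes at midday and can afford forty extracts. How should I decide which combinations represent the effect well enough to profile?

You'll be letting an altered system stand for a normal one, so consider what counts as a match. When two processes lead to the same end, losing one may barely change the final measurement. Bacteria lacking the enzyme DsbA, for instance, still form disulfide bonds in some of its target proteins, probably through air oxidation, so counting bonds understates its role.

Your final measurement would naturally be aphid growth, which falls whether insects eat less or eat something harmful. Intact virus can deter feeding on wild type but appear toxic on silencing-deficient plants, where the deletion virus is the one that deters. Choosing by weight could have you profiling chemistry that doesn't explain normal infection, and treating the two viruses as interchangeable. The evidence is narrow and no toxin has been identified, so test your own material.

Choose by mechanism. Run mock and both viruses in both hosts, confirming titers. Take 12-hour electrical penetration graphs from about 15 adults per treatment. Separately, measure five-day growth of at least 24 day-old nymphs, then their growth on healthy wild type against transferred mocks. Low phloem intake with recovery indicates deterrence, and normal or high intake without recovery indicates toxicity. Profile intact virus on wild type, whichever combinations share its pattern, and their mocks.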